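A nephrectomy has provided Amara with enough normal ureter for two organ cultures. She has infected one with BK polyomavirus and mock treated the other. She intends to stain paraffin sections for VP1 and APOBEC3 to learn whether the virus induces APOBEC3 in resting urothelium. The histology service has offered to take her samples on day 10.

**1. Should she accept that date?**

No. She should fix both pieces at about day 21. APOBEC3 becomes detectable when infection turns lytic and infected cells are expelled from the surface. As late as day 14, viral proteins can be abundant with hardly any APOBEC3, so day 10 invites a false negative. Infected cells will still be plentiful at three weeks.

**2. Where should she look for the signal?**

She should search several co-labelled levels for VP1-positive cells being extruded, because APOBEC3 lies mainly in the virus-negative cells around them. Infected, adjacent and distant cells each need their own score against the mock.

**3. What would make a negative result credible?**

She needs a working positive staining control and late-stage foci, with inclusions, dissolving nuclei and extrusion. Day 21 has only limited support and donors vary, so this check matters. VP1 without extrusion or APOBEC3 probably means she stopped too soon, and the next donor's cultures should run longer if the mock stays healthy.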